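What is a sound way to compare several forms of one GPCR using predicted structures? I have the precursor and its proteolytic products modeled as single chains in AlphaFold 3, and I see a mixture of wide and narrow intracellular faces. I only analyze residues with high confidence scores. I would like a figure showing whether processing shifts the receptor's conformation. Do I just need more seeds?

More seeds would sample the same possible bias more precisely. The predictor can lodge the unstructured C-terminal tail where G protein or arrestin normally sits, effectively supplying a partner you never requested. This is expected to widen the bundle. A confidence filter hides the tail while keeping the helices it influenced, so the essential fix is a fresh prediction without it.

Begin by viewing your unfiltered models. Sort them by whether the tail occupies the cavity, count each group, and compare their widths. You need this check because no general insertion rate or displacement is known.

Now trim the sequence immediately beyond helix 8, using related structures and the pLDDT decline to find the spot. A good boundary leaves that helix folded and can shift a few residues without changing your answer. Apply it to every form. Take the signal peptide off your precursor, and give each product its own job.

Aim for 100 models per form, from 20 seeds of five. Log whether the N-terminus reaches into the ligand pocket, which can partly happen even without cleavage.

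For the figure, bin the models by two cytoplasmic Cα distances, for example 3.50 to 6.36 against 5.58 to 8.47. Make a second panel from two ligand-pocket distances, and overlay solved active and inactive structures on both.

Read the plots first for the effect of trimming. If the wide cluster goes away, the tail is implicated. It may stay, owing to N-terminal docking or learned structural preferences. Then compare the trimmed forms to address your question about processing.

Present any shift as a proposal for mutagenesis or sensor experiments, since cluster sizes are not thermodynamic occupancies. Trimming would also miss any natural binding of the receptor to its own tail. For questions about arrestin recognizing the phosphorylated tail, leave it on and drop arrestin's self-inhibiting C-terminus instead.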